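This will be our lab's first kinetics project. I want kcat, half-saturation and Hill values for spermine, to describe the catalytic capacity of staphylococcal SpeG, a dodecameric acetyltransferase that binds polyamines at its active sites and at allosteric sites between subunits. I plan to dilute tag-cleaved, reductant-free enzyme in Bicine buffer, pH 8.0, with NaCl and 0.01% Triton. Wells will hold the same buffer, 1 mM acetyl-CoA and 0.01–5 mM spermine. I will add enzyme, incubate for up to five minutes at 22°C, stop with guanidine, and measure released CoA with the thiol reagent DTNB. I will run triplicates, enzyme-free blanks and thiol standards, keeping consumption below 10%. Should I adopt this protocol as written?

Your detection chemistry is the first thing to question. DTNB reacts with any accessible thiol, but you have excluded reductant, and any cysteines exposed by guanidine should contribute little at catalytic enzyme concentrations. Spermine can attack acetyl-CoA unaided, but enzyme-free blanks at matching concentrations capture that, along with contaminating CoA. Bicine has no primary amine to acetylate, and Triton should limit losses to plastic. Your lowest point yields at most 1 µM CoA, a faint signal, but that matters mainly if half-saturation lies near the bottom of your range.

The dilution step is harder to dismiss. Diluting an oligomer favors dissociation, and here it happens without the ligand that binds between subunits. I also know, as background rather than from your description, that SpeG proteins can change oligomeric state with polyamine binding. Spermine could therefore be assembling or slowly activating the enzyme while your clock is running.

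If that takes a second, it is harmless. If it takes minutes at low spermine and less at high spermine, your endpoints will selectively underestimate the low rates, inflating the Hill value and half-saturation concentration. Incomplete assembly would also depress kcat. Triplicates would agree, blanks would be clean, and consumption would stay below 10%, so nothing planned would expose it. Your dodecamer may well be stable, but this risk touches all three numbers you want.

I would therefore adopt the protocol only after a short pilot. At low but measurable, intermediate and high spermine, stop reactions at several times between twenty seconds and five minutes. Compare your enzyme start with enzyme preincubated in that same spermine concentration and started with acetyl-CoA. Repeat at a fourfold different enzyme concentration, staying within your consumption limit.

If the curves are linear and rates per subunit agree throughout, proceed as written. Otherwise, use the preincubated format in a time and enzyme range where rates are steady and proportional to enzyme, and report the constants as apparent values at 1 mM acetyl-CoA.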